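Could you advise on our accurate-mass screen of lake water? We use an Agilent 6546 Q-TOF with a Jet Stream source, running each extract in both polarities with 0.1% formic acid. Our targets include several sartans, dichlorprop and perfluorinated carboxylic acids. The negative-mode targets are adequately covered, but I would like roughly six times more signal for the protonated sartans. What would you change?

Most people would first retune the source or concentrate the extracts, keeping the acid because it supplies protons. However, concentrating also enriches the matrix, and retuning leaves what may be the largest loss untouched.

Try 1 mM ammonium fluoride in place of formic acid. With Jet Stream ionization, most sartans can give about ten times the [M+H]+ signal. A generic two- or threefold estimate would wrongly rule this out for your target. The benefit depends on compound class, so expect your dichlorprop and perfluorinated acids to change by just 20–40% in negative mode.

The estimate has a thin basis and needs remeasuring on your Q-TOF. Choose a standard that is visible with acid but well over tenfold below saturation. Inject it several times with each additive, flushing thoroughly between them, and search broadly for shifted peaks. For each compound, divide the mean area in fluoride by that in acid. Adopt fluoride if a dilution series confirms better sartan detectability, then check suppression in spiked extracts. Test any basic or neutral screening targets separately.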